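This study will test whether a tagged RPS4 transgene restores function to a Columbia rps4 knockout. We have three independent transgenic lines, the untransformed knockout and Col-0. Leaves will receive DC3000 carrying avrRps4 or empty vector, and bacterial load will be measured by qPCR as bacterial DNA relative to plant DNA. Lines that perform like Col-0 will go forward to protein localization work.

The natural first choice is to compare the lines at 22°C, safely away from heat that weakens immunity. There, however, the untransformed knockout can be as resistant as Col-0, partly through Columbia's own temperature-sensitive gene SNC1. A useless transgene would then pass. At 24°C the knockout can become fully susceptible while Col-0 still resists.

We will therefore grow and infect at 24°C, logging leaf-height temperature and fixing humidity and light. Because this separation is not seen in every laboratory, we will first check Col-0 and the knockout at both temperatures.

For each genotype, protection will equal the mean log10 DNA ratio with empty vector minus that with avrRps4. Rescue will equal a transgenic line's protection minus the knockout's, judged against the corresponding gap for Col-0.

Only runs in which the two controls separate will be used to score rescue. If both are well protected, we will retest slightly warmer before assuming permanent redundancy. If Col-0 is unprotected, we will check for overheating or assay failure. Rescue will be confirmed independently and reported with temperature and accession.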